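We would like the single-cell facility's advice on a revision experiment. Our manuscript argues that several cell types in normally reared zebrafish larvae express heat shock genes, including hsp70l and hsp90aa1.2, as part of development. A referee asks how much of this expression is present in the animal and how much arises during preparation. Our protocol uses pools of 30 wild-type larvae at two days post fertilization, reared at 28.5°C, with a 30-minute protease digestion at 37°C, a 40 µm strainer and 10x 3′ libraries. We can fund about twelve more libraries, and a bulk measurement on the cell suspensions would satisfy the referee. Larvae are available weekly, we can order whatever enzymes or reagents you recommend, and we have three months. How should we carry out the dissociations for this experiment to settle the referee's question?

For a larva reared at 28.5°C, 30 minutes at 37°C is a heat shock, and long enough for hsp70l transcripts to accumulate. The protocol could therefore create the very signal in question. That doesn't make it all artefact, so I need to measure both contributions.

My first thought is to switch to cold-active Bacillus licheniformis protease, since digestion at about 6°C should greatly slow transcription. But would warm versus cold settle it? Cold digestion still stresses cells, and a different enzyme may release a different mix of cell types. A lower bulk signal could then mean either less induction or loss of the expressing cells. I need a reference that was never dissociated, and larvae frozen straight from the rearing temperature provide it.

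Whole larvae also differ in composition from a strained suspension, though. To isolate induction, I want the original digestion with and without a transcription inhibitor, which should recover much the same cells. Slow penetration could leave the block incomplete, so it should start before warming, and the cold preparation remains useful as an independent check. Labelling new RNA with 4-thiouridine is another route, but incomplete uptake could make new transcripts look old, and it adds optimization I can avoid.

Do I need more 10x runs? The referee accepts bulk data, so replication is the better use of the money, although bulk results won't verify each cell type individually.

I would split each of three independent clutches into four pools of 30, giving twelve bulk libraries. One pool is snap-frozen intact, one gets the unchanged 37°C protocol, one gets that protocol with actinomycin D from a brief preincubation through to lysis, and one is digested with cold protease and kept cold throughout. Beforehand, I would use hsp70l qPCR to confirm that the inhibitor treatment blocks a deliberate heat shock. The intact larvae then show what is present in the animal, and the difference between the warm arms estimates what preparation adds, with the cold arm as corroboration. I am confident this answers the referee, whichever way the result falls.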